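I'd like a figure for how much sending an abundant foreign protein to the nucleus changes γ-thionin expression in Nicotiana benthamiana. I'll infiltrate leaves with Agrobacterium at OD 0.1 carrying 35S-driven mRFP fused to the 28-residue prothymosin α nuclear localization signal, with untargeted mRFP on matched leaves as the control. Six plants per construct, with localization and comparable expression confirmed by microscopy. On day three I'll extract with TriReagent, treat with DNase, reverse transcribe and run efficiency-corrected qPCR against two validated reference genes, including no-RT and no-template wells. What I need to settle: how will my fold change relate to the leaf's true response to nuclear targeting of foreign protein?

Your qPCR responds to γ-thionin cDNA relative to the references, and the DNase, no-RT wells and efficiency correction cover the main technical sources of false signal. Infiltration and Agrobacterium can themselves induce defence genes, but both groups receive them equally. If targeting did nothing, you would see a ratio near one, even with both groups above untouched leaves. Masking a real response would require near-maximal background induction, which is unlikely at OD 0.1.

Could the response be peculiar to mRFP? Both groups contain comparable amounts, so its general effects are already in the baseline. It would need a special activity that emerges only on nuclear enrichment, and there is little reason to expect that of a monomeric fluorescent protein. A second cargo and signal would broaden the claim, but are not needed to make this measurement valid.

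Untargeted mRFP, at about 27 kDa, also diffuses into nuclei. That would matter if you wanted to compare nuclear protein with none at all. You are asking what targeting adds, however, and your microscopy confirms that the tag changes the distribution.

Your fold change should therefore be a fair estimate of the true transcript response to nuclear targeting, with no substantial built-in bias. Report it as NLS-mRFP relative to untargeted mRFP, averaged over the infiltrated tissue on day three.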